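Just beside the point where a gene's transcription starts, a bound regulatory protein can escape detection by crosslinking and antibody capture, possibly because other machinery is in the way. A second laboratory using that principle tends to overlook the same spot. Repeating a method's vulnerable step reproduces its errors, however convincing the agreement looks.

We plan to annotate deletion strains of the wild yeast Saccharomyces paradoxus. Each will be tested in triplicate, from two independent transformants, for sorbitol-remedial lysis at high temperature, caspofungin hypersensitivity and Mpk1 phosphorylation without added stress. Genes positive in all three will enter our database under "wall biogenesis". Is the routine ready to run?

All three criteria lean on one assumption, and if it fails they will fail together. Where the binding maps assume that a bound protein can be captured, these assume that a stressed wall is a weak one. Any gene that limits internal pressure could be wrongly added to the list.

In S. cerevisiae, glycerol retention produces all three phenotypes through excess turgor, and the wall appears fortified. Its close relative may do the same, so add these steps before annotating.

1. Suspend washed log-phase cells in water at A600 0.7. Follow lysis beside wild type, with and without Zymolyase 20T, trying 150 µg/ml first.
2. Measure intracellular glycerol in unstressed cultures, normalised to density.
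3. Delete both GPD1 and GPD2 in each candidate, and rescore the three phenotypes.
4. Enter "wall biogenesis" for rapid digestion, normal glycerol and no suppression, and "glycerol homeostasis" for the reverse. Enter "constitutive wall stress" if the results are mixed or incomplete.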